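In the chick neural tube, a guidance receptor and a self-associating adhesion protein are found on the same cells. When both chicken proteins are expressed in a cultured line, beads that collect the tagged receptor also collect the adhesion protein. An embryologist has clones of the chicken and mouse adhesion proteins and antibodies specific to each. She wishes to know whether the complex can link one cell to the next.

A band on a blot carries no record of which cell supplied the protein, unless different cells carry distinguishable versions. Giving each population just one protein settles the source, but it can abolish the complex, because the receptor may need adhesion protein in its own membrane to retain a neighbour's copy. Using two species avoids this difficulty.

Check the host line for endogenous adhesion protein. Express receptor plus chicken protein in one population and mouse protein alone in another. Combine them after 24 hours, culture for 48 more, and precipitate the receptor. Probe inputs and precipitates for all three proteins, but judge association between cells solely by mouse signal divided by recovered receptor.

This ratio must exceed those obtained with empty-vector neighbours and with separately grown populations pooled after lysis. Omitting the receptor should leave no band.

Run receptor-only cells with mouse-protein cells too, at matched expression, since such dependence is only sparsely documented. Recovery that requires the chicken protein supports it, without proving direct contact or importance in the embryo.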